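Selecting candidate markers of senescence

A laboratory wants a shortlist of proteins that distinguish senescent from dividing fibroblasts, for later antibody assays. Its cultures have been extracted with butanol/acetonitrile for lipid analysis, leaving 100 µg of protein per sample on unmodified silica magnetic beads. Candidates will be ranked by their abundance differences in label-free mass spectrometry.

Most analysts would leave the beads with standard trypsin overnight at room temperature, confirm that missed cleavages are rare, and start ranking. Yet an undetected protein cannot become a candidate, and this digest can yield a fifth to a quarter fewer proteins than a rapid, heated one. The cleavage check may even favor the poorer preparation, since it takes no account of aggregates remaining on the silica.

The better starting point is heat-stable rapid trypsin. Beads are suspended in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. They are shaken at 60 °C and 1,000 rpm with either 10 µg of enzyme for 40 minutes or 4 µg for 60 minutes. The recovered liquid receives 50 µL of 2.5% trifluoroacetic acid and is desalted.

Because this advantage is not established across cell types, both digests should first be run on about four replicates of equal input. Identifications, sequence coverage and quantitative precision decide which is used for the marker search.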